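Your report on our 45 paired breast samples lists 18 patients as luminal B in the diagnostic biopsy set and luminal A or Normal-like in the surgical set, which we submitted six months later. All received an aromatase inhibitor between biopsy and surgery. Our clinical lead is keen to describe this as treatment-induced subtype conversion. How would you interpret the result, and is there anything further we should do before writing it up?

The likeliest explanation is suppressed proliferation, an expected aromatase inhibitor effect that moves luminal B calls to luminal A without establishing lasting conversion. Before writing up:

1. Exclude a batch effect, since submission and treatment coincide. Both sets need the same fixed centring reference, ideally with several pairs rerun together.

2. Have a pathologist review tumour cellularity, especially in Normal-like samples, which often reflect normal tissue. Macrodissect and repeat if low.

3. Compare paired Ki67, proliferation scores and oestrogen-responsive genes across all 45 patients. Falling Ki67 within tumour cells supports a real response.

4. Check fixation or freezing delays and, if available, untreated pairs for sampling effects.

If it holds, I'd write "a shift towards a less proliferative expression profile following aromatase inhibition".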